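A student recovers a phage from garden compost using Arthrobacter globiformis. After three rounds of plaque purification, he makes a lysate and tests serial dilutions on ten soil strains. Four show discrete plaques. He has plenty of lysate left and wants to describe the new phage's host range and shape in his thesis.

**1. How does a result like this arise?**

A strain scores positive when anything in the lysate forms plaques on it. One phage might infect all four strains, or two might divide them between them. Even triple purification can leave unrelated phages together, at a rate that is uncertain, so the result so far describes the lysate.

**2. What would justify crediting one phage?**

He should assemble reads from that lysate de novo, checking every well-covered contig and any mixed bases. He should also measure many intact capsids and complete tails in electron micrographs, and test plaques from each host by genome-specific PCR against uninfected lawn controls. Finding one genome, one particle type and the same phage on every host supports the claim, although rare contaminants remain possible.

**3. Suppose he finds two genomes, and tails near 120 and 240 nanometers. Which goes with which?**

Tail length scales roughly with tape measure gene length, so a genome whose gene is about twice as long provisionally matches the longer tail. The gap must clearly exceed measurement scatter. He should then try separating the phages on different hosts, verify each stock and retest it.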